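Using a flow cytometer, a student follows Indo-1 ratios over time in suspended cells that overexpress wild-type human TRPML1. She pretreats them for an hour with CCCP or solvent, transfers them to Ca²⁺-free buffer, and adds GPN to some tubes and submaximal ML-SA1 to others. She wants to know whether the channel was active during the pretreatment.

**Which comparison matters most?** Read both probes together, dividing each baseline-subtracted CCCP peak by its solvent control. A GPN ratio under one beside an ML-SA1 ratio over one suggests tonic opening.

**How could less stored Ca²⁺ give a taller peak?** Persistent ROS activation partly drains lysosomes but also makes channels open more readily. Faster agonist-driven release can outweigh the loss, so predicting from content alone misleads.

**Does overexpression reverse that expectation?** No, abundant channels can still gain open probability. The enhancement may vanish, however, if stores are almost exhausted or agonist is saturating.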